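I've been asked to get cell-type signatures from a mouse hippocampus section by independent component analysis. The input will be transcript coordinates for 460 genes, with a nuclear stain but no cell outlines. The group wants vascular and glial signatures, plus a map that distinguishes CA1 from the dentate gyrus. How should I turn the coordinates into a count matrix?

I get to define the observations, and so how much evidence each holds. Any analysis built on covariation can suffer when those portions get too thin, because things that belong together are rarely counted together.

My instinct is a grid with squares one cell across. But with this panel, a scrap of astrocyte might show one marker and the next scrap another. Probably for that reason, such grids give many single-gene components. I could mistake pieces of one astrocyte signature for separate populations. And I don't need pure squares, since separating mixtures is what ICA does.

So I'll begin at 40 µm, where scattered brain cell types still emerge with several markers apiece. I'll also grid at 10, 20, 30, 60 and 90 µm, drop bins under five transcripts, apply sctransform and fit about 100 components each time. After standardizing each component's loadings, I'll call genes with |z| ≥ 3 contributors. The width I keep will sit comfortably above the point where one-contributor components multiply, while still separating CA1 from the dentate gyrus.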